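Plain water in a leaf extraction can cost about half of the metabolite arogenate. Without buffer, slight acidity converts it to phenylalanine, which is then counted as the plant's own. Alkaline extraction largely prevents this.

Detection can mislead too. Pyrroloiminoquinones, a family of natural products, can release methyl fragments in a mass spectrometer despite having no methyl group, probably through rearrangement during collisions. Each procedure supplies the very thing that it reports.

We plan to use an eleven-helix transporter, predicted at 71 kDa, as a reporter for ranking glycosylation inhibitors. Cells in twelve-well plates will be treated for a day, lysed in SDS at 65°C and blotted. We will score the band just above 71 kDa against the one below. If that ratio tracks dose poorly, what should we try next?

The ratio assumes that a vigorous step preserves the forms being compared, yet such steps can turn one into another. Hot SDS stands where the acidity and collisions stood, and its product is aggregate. Most of a multipass protein can enter a sharp band about 25% above the glycosylated monomer, which runs below its calculated mass. The score may therefore measure handling, and good inhibitors could be discarded.

Before changing doses, split one culture. Process half as planned. Extract membranes from the rest overnight in 1% dodecyl maltoside at 4°C, clarify, and denature overnight in reducing SDS buffer without heat. Upper bands that hot SDS enriches at the cost of lower ones are probably aggregates. Then choose the bands to score by digesting gentle extract with PNGase F, denaturing at 37°C and including a mock digest.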